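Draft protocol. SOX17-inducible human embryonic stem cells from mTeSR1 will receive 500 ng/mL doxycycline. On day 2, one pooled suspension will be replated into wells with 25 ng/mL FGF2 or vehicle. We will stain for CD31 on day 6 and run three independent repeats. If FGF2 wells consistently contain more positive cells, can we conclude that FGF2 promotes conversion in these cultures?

Comments. Any comparison of living samples raises the question of their pasts, since these can outlast uniform handling. Yeast held longer in slow culture, for example, can fare worse later, for unknown reasons. In SOX17 programming, limited evidence puts purity near 90% after adaptation to albumin-free E8 and at 50–65% without, so unequal maintenance could imitate a treatment effect.

That requires the groups to have different histories. Yours come from one suspension, so the conclusion would hold and the draft can stand.

1. Induce the existing mTeSR1 culture.
2. Pool and replate on day 2, adding FGF2 or vehicle.
3. Compare CD31 within each repeat on day 6, and attribute a consistent increase to FGF2.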